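Find a protein floating free of ribosomal subunits, and you might hastily decide that it never bound them. But EDTA, the chemical used to split ribosomes, works by removing magnesium, which also slackens their RNA. Some real ribosomal proteins drop off, and true binding partners can look like bystanders.

Purifiers of formate hydrogenlyase, a bacterial enzyme, face a related surprise. An oxygen-free atmosphere containing hydrogen protects its hydrogenase activity, yet one loosely attached subunit almost disappears, possibly because hydrogen weakens its grip. Both procedures deliver something recognisable, while quietly editing its list of parts.

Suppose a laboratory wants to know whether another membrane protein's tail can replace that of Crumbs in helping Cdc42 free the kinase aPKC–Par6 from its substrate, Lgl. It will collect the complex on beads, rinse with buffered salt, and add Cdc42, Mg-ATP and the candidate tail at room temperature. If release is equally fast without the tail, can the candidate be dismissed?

Once again, an isolated assembly is standing in for the original, and its least secure part may have been left behind. Rinsing takes the place of EDTA or the hydrogen atmosphere. The missing part is probably ADP, the spent fuel from the kinase's previous reaction. The twist peculiar to this system is that losing a part makes it faster. ADP's slow exit appears to be the step that Cdc42 and Crumbs assist, and isolated complexes mostly behave as if already empty. ATP alone dissociates about 80% in minutes, so even an excellent substitute could seem useless.

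The candidate cannot be dismissed until the kinase has been stalled again. The laboratory should preload the beads with 10 µM ADP and 10 mM magnesium chloride, cool them to 16 °C, and add regulators immediately before a modest 100 µM ATP. A negative result becomes informative if, over 15 minutes, ATP alone releases little while Cdc42 with real Crumbs peptide releases nearly everything.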